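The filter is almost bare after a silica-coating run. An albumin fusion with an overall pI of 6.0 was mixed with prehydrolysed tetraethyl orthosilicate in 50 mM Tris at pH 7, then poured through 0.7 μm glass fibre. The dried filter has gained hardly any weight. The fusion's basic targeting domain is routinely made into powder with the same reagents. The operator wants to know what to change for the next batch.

This result arises when silica particles stay too small to be retained, so the protein leaves with the filtrate. Acidic and near-neutral proteins are prone to it in Tris, probably because they interact weakly with anionic silica. A basic domain need not behave the same way once fused.

Replace the Tris entirely with additive-free 50 mM glycine at pH 7.4, which can take capture from almost nothing to almost everything. Check the pH during the reaction, as buffering is minimal.

This remedy is not widely validated, so confirm it in 1 mL volumes at 1 mg/mL against Tris alone and Tris with 20 mM calcium chloride. Include blanks without protein. Add the silica precursor at 1:50, leave for an hour, pellet at 14,500 × g and wash with water. Divide the protein mass in the supernatant and wash by the input, then subtract from one. Use the condition scoring highest, and assay the filtrate on scaling up.

Calcium is the preferred fallback. Magnesium can create solid while missing most of the protein, and a basic helper protein can also leave much uncaptured.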